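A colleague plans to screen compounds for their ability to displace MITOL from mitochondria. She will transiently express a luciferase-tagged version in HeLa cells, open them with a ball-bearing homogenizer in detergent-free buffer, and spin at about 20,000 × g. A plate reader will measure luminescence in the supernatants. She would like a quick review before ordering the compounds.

The usual approach treats supernatant signal as protein that was free in the cytosol, on the assumption that anything with four transmembrane segments otherwise pellets. That is an unsafe reading for MITOL. After needle homogenization of HeLa cells, a sizeable part of transiently expressed 3Flag-MITOL stays above the 20,400 × g pellet, although the cells show mitochondrial staining. This happens even with NMS-873 in the buffer, and the cause remains open.

Her tag and homogenizer differ, so she should begin by measuring the split in vehicle-treated cells. She should blot equal cell equivalents of pellet and supernatant for the fusion, Tom20 and LDH. The markers will show whether the mitochondria sedimented and the cytosol was released.

For the screen, she should read both fractions under matched buffer conditions and divide supernatant signal by their sum. Comparing that ratio with vehicle keeps a simple rise in expression from scoring as displacement.

I would approve the plan with those additions, score hits as reducing MITOL pelleting, and require imaging of intact cells before any is said to create a cytosolic pool.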